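Neuroscientists sometimes want to know which layer of an artificial network most resembles a patch of auditory cortex. Their answer can hold across groups of listeners, and then move when they score resemblance differently, because one metric reweights the network's features and the other doesn't.

Chemists classify rings in excited molecules by calculating their magnetic shielding. A popular method can pass its routine diagnostic and still give a label that a more elaborate method rejects. The cause is unknown. Both fields can mistake a method's agreement with itself for certainty about nature.

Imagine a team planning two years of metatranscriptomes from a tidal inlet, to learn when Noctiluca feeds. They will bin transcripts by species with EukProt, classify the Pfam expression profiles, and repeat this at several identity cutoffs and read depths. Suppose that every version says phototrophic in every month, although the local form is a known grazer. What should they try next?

More depths and cutoffs would be like recruiting more listeners. The counterpart of the metric, or of the chemist's method, is the reference database, which has never changed. Genes missing from it probably look switched off, so the team could discard a seasonal pattern, or trust a wrong label. Chemists can buy a fuller calculation, but here nobody knows which database is better.

The database alone can turn constant phototrophy in Noctiluca into a heterotrophic summer. The team should bin the same proteins separately against PhyloDB, adding transcriptomes for missing local taxa and keeping the search settings unchanged. They should also total each bin's expression by pathway. A phototrophic call with scarcely any photosynthesis transcripts is doubtful even when both databases give it. If a summer switch emerges with only one, they should report it as unresolved, compare the bins' contigs and detected model features, and measure feeding directly.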